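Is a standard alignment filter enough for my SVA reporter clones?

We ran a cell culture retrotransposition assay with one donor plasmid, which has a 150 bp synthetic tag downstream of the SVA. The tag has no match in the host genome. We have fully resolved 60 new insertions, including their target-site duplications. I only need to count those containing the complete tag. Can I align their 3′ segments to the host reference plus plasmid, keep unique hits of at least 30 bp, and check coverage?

Best answer: Yes. Those filters cause trouble when you are counting all natural transductions, which can be around 9 bp long or match sibling insertions in the reference. You would then need to examine parental flanks and sort copies from origins.

Your target, however, is a complete 150 bp tag that occurs once in your combined reference. It clears the length cutoff and has no competing copies. Run your filter, count insertions containing the whole tag between their target-site duplications, and report that as the fraction carrying the complete tag.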